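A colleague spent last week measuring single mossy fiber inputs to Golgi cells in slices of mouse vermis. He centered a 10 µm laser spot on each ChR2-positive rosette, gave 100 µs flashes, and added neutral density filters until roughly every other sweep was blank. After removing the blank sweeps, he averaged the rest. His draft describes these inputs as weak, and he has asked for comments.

The filters may have produced the weakness. Terminals lit near threshold can release only about one vesicle, late and erratically, understating strength two- to threefold even among successes. He should increase the light stepwise at each rosette and take amplitudes only where both response size and failure rate have stopped changing, with latency around 1–2 ms. His narrow beam can isolate the fiber without being dim. Not every lab finds this effect, so he should compare both settings in his own cells before revising the claim.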